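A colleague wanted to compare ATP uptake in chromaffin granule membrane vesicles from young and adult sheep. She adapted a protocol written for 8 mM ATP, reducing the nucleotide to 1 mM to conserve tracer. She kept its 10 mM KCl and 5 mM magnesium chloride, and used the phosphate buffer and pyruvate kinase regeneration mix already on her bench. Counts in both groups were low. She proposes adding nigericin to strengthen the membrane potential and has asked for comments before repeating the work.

Nigericin is unlikely to rescue this assay. The mixture contains 20 mM chloride once the magnesium salt is counted. That is plausible for 8 mM ATP, but the best chloride concentration drops as ATP drops, reaching about 5 mM at 1 mM ATP. She has probably moved into chloride inhibition, and her bench reagents add two more inhibitors. The repeat should proceed as follows.

1. Settle on the ATP concentration and regenerate it with creatine kinase and creatine phosphate. Regeneration is needed, but the phosphoenolpyruvate in her mix cuts uptake by half at only about 20 µM.

2. Rebuild the salts. Replace phosphate with HEPES and use 5 mM magnesium acetate for 1 mM ATP. Magnesium sulfate is a poor substitute, since sulfate, like phosphate, halves transport at around 3 mM. Avoid bromide, which mimics chloride, and balance with potassium acetate.

3. Test total chloride at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM in both age groups. Subtract a bafilomycin blank at every point, as roughly two fifths of the counts may not depend on the pump.

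4. Repeat that series for any other ATP concentration she uses. With several peaks located, fit optimal chloride = a + b × [ATP] and use it only between the tested concentrations. Peak-normalized curves should lie further right at higher ATP.

5. Record oxonol V responses before concluding that the potential is weak. Most of the response normally persists at 100 mM chloride, where transport has essentially stopped. Converting the pH gradient into potential does not relieve this inhibition.

6. Save the nigericin for a chloride-free control in potassium acetate. Considerable uptake should remain, because chloride is a regulator that transport can do without.

These guide values come from cattle, so her own titrations must decide the conditions for sheep. She can then compare ages at matched ATP and chloride, reporting full curves if the peaks differ.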